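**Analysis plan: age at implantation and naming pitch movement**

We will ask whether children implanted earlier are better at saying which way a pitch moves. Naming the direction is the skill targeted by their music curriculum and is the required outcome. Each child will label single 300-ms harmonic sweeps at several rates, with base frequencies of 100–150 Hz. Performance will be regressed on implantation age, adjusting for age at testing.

Implanted children's labels partly track overall height for shallow sweeps, despite base randomisation, and steep falls often draw an "up". Percent correct therefore blends bias with sensitivity.

Choosing the odd sweep among three sharing one range would largely remove both effects, but our outcome requires naming. We will give rises and falls identical ranges and calculate, from z-transformed proportions at each rate, d′ = z("up" to rises) − z("up" to falls).

At d′ = 0.77 the tasks give similar thresholds, and steep-fall errors, though still present, are mostly bypassed. We will regress the logarithm of that threshold on implantation age.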